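A sample's chemistry does not stop when its preparation ends. Culture medium supplemented with millimolar keto isoleucine, for example, can lose much of its riboflavin before cells are added, apparently through accelerated degradation whose mechanism is unknown. Anyone trusting the recipe will credit the cells with consuming the missing vitamin. In general, losses during handling are easily mistaken for biology.

**Worked case**

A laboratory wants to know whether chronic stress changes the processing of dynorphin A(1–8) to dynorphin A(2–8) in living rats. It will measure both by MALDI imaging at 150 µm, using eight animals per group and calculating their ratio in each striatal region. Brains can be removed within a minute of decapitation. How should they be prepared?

The reaction being studied can carry on in the specimen, and any such continuation subtracts from the precursor while adding to the product. Like the riboflavin, the longer dynorphin disappears outside the period of interest, so cleavage after death would be credited to the living rat. Unlike the medium, however, brain contains known agents, peptidases, that can be destroyed.

Snap-freezing only pauses them, and leaves fragments inflated even when begun at one minute. Instead, heat the whole fresh brain at 95 °C in a conductive stabilizer, starting within a minute and keeping that delay identical between groups. Run the structure-preserving program to completion, accepting some drying and small voids, which are harmless at this resolution. Only then freeze the brain for storage at −80 °C.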